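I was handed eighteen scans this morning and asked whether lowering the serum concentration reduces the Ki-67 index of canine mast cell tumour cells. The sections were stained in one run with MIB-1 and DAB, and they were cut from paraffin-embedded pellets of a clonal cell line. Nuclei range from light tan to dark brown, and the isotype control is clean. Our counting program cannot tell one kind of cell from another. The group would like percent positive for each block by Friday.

Should those tan nuclei count? I would hesitate in an inflamed biopsy, where eosinophils and neutrophils can stain faintly and nonspecifically, pushing automated scores upward. But these pellets come from a clonal line, so they contain no granulocytes or reactive stroma. With a clean control, keeping only dark nuclei would simply lose cycling tumour cells.

I will set one threshold above background, check the overlays, and calculate 100 × positive nuclei / all nuclei for each pellet, including the tan ones. Then I can compare serum concentrations as requested.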